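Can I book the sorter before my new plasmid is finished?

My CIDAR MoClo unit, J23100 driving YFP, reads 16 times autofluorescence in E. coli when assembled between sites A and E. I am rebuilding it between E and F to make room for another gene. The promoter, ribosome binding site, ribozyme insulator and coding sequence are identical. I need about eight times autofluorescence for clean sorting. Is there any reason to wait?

Yes, measure first. Your promoter will now follow scar E, and RNA polymerase contacts that stretch upstream of the -35 box. J23100 is roughly twelvefold weaker behind E than behind A. Your ribozyme acts on the transcript and cannot prevent this.

Expected brightness is 1 + (B - 1)/f, where B is the current brightness and f is the fold loss. You get 1 + 15/12, or a little over twice background.

The easiest fix is to leave YFP behind A and put the new gene second, checking its expression there. If YFP must move, don't rely on one designed spacer, since even apparently neutral sequences alter expression unpredictably. Insert 36 random bases between E and the promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each. Digest with DpnI, blunt-ligate and transform. Run about two 96-well plates of clones on the cytometer and choose those whose geometric means match your original construct. Retest and sequence them, then keep spacer and promoter together as one part. Book the sorter once the finished plasmid passes.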